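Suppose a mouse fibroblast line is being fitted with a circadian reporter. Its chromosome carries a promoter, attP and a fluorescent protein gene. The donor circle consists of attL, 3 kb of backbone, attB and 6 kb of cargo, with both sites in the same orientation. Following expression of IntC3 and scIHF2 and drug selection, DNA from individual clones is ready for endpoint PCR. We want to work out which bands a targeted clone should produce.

A band appears when recombination brings two facing primers close together, so the prediction depends on where the circle opens.

Write each site as two arms around a core O: attP is POP′, attB is BOB′ and attL is BOP′. Phage biology suggests POP′ × BOB′ → POB′ + BOP′, placing cargo beside the promoter. Yet IntC3, offered both donor sites, favors attL without first deleting the backbone. Swapping arms then gives POP′ × BOP′ → POP′ + BOP′, so no attR forms.

Reading around the circle yields promoter, attP, backbone, attB, cargo, attL and fluorescent gene. A promoter-to-cargo amplicon designed to be 0.5 kb thus becomes about 3.5 kb and can fail with a short extension. The short products instead span promoter to backbone and cargo end to fluorescent gene.

Repeat this construction for the alternatives. Whole-plasmid attB entry puts cargo first and backbone last, while a backbone-free circle puts cargo at both boundaries. Assay all three arrangements and sequence both junctions in subclones, because support for the preference is slim and comes from human cells.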